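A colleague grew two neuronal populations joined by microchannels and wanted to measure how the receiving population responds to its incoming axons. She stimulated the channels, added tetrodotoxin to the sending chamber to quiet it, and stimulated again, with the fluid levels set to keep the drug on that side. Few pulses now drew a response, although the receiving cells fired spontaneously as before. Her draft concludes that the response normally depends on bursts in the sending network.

The conclusion does not follow, because the drug may have disabled the axons being stimulated. Tetrodotoxin applied upstream can remove roughly nine responses in ten even when a calculated counterflow should exclude it. Entry into the channels is the likely explanation, though it has not been directly demonstrated. Normal spontaneous firing offers no reassurance, since the receiving network generates that by itself.

She should repeat the experiment with 50 µM CPP plus 50 µM CNQX in the sending chamber. These antagonists suppress glutamate-driven bursting, and axons exposed to them still conduct.

The repeat needs an untreated baseline, a sham exchange, and a fluid level about 2 mm higher on the receiving side. After allowing 20 minutes for handling effects to pass, she should compare spike counts in both chambers 10–300 ms after each pulse. Success means that the sending network's response disappears, apart from any direct antidromic spikes, while the receiving network's response remains. That outcome would overturn her draft. If both disappear, she must exclude antagonist leakage before interpreting the loss.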